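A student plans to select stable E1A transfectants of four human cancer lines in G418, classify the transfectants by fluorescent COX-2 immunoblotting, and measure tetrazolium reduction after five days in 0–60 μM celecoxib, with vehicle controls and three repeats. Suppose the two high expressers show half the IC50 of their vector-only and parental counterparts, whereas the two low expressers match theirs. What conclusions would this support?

Each transfectant is compared with its own parental and vector-only cells. Since those controls agree, the vector and G418 selection do not explain the halved IC50, and the change can reasonably be assigned to E1A.

Might E1A itself have shifted COX-2 levels? That would misclassify the tested cells if their status had been inferred from the parental lines. Here the blot is done on the transfectants, so the labels describe the cells that receive the drug. The IC50 comparisons are also independent of those labels, and any change in COX-2 caused by E1A would be part of its effect.

The results therefore support the conclusion that E1A increases celecoxib sensitivity about twofold in the two lines whose transfectants express high COX-2, with no detectable effect in the two low expressers. Sensitivity here means a fall in metabolically active cell mass over five days. Across these four lines, sensitisation is associated with high COX-2, although the association does not establish that COX-2 inhibition causes it.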